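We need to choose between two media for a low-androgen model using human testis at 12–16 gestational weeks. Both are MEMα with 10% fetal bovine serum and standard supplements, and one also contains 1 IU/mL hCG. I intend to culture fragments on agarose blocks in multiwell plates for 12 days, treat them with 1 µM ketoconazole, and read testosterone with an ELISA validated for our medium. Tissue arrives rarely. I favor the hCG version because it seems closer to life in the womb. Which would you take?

I would provisionally take the medium without hCG and let a pilot settle the choice. Ketoconazole lowers testosterone in human fetal testis explants in serum-containing medium without added hCG, including second-trimester tissue. Supplying hCG to all arms can leave you with no clear suppression, and therefore no deficiency model. The evidence for that is slight, and different labs get different results, so check both points on your agarose blocks. A few fragments now cost less than a failed series.

1. Take at least three fetuses in your age range and cut the tissue into pieces of about 1 mm³.
2. Divide each fetus's pieces between the two media. Within each medium, give replicate pieces either 0.1% DMSO or 1 µM ketoconazole in the same amount of DMSO.
3. Change the medium every 48 hours, keeping volumes equal. Store early and late collections separately, because a single pool could hide controls that stop secreting.
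4. Run each fetus's samples on the same ELISA plate. Confirm that late controls without hCG remain comfortably above the quantification limit.
5. For each fetus, medium and period, calculate suppression as 100 × (vehicle mean − ketoconazole mean)/vehicle mean. Judge the media by these percentages, since asking which one reaches significance does not tell you whether they differ.

Be ready for a modest effect. The second-trimester fall can be only about a third, so an unchanged downstream outcome might simply mean weak suppression.

If neither medium gives a useful fall, try a range of ketoconazole concentrations with a toxicity check. If controls dwindle without hCG, try fewer days or the smallest hCG dose that maintains them, and then measure suppression again.

Choose your hCG medium if it gives similar or clearer suppression, since it is more physiological. If it gives less and the unstimulated controls hold up, choose the one without hCG.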